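Linearize the donor to detect transposon end joining

In vitro, purified ISCth4 transposase, an IS256-family enzyme, joins two transposon ends into a Figure-eight intermediate on linear donor DNA. The same plasmid gives no detectable junction when supercoiled, so the usual supercoiled donor can make an active enzyme look dead.

Supercoiling may hinder the DNA bending that brings an end into the active site, but this explanation isn't established. Cutting might instead help by opening the circle, letting the enzyme load or the transposon ends align. Linearizing works either way.

First, before adding enzyme, cut the donor once, away from both transposon ends, their flanks and the stretch you will amplify. ScaI works for a pUC19-based donor with one such site.

Next, incubate 500 ng of linear donor with 500 nM transposase in 100 μl containing 5 mM magnesium acetate for 18 hours at 37°C. These conditions are workable, though not shown to be optimal. Run two separate negative controls: active enzyme with linear donor carrying only one transposon end, and inactive enzyme with your linear two-end donor.

Joining is inefficient even on linear donor, so detect it by PCR. A workable assay uses 5 μl of stopped reaction, 35 cycles and primers facing outward through the ends. The product's length should equal both primer-to-end distances plus a short spacer. Background bands of other sizes appear even without joining. Clone the correct band and sequence about two dozen colonies, since most may not be junctions. Match the spacers to the donor's flanks.

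To keep an uncut donor or test another transposase, react equal amounts of gel-checked supercoiled, topoisomerase-relaxed and linear donor, purified alike. Stop the reactions, linearize the circles, and compare sequence-verified junctions by quantitative PCR against inactive-enzyme controls. If supercoiled donor yields enough, keep it. If only relaxed and linear do, use either; this implicates supercoiling without proving the bending explanation. If only linear does, cut first; this points to opening the circle. If none does, use synthetic junctions to test the PCR and the enzyme's integration activity.

The benefit of cutting is known for one enzyme, one donor and one cut site, and joining below the detection limit on supercoiled donor remains possible. Whether the benefit extends to other constructs, other transposases or cells isn't established. Integration has the opposite preference: ISCth4 transposase inserts preformed junctions much faster into supercoiled target than into linear target.

Keep the target supercoiled for ISCth4 integration, and keep supercoiled donor for any transposase that already gives enough verified product from it. For ISCth4 end joining, linearize the donor first.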